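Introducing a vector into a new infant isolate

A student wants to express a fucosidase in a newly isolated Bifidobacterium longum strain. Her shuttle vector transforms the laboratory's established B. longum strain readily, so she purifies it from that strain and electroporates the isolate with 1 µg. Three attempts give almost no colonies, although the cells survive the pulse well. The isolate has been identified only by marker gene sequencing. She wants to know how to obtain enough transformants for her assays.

The telling detail is that the vector last replicated in a different strain. Restriction–modification systems vary within B. longum, so that strain's methylation cannot be counted on for even partial protection. It can make transformation worse than with unmethylated DNA, possibly by attracting enzymes that cut methylated sites. How often this happens is unsettled.

The student should verify the construct in a cloning strain, retransform it into dam⁻ dcm⁻ E. coli, and purify it there. Ordinary cloning strains add methylation of their own. She should then electroporate one batch of the isolate with 1 µg from each source, in triplicate, with a no-DNA control. Efficiency is colonies ÷ (micrograms used × fraction plated). The laboratory strain remains a donor only if it beats the unmethylated preparation.

If yields stay low, she should check that the replicon functions in the isolate. She can then remove restriction sites from the vector or build a donor from the isolate by disabling its restriction endonucleases while preserving its methyltransferase and specificity genes.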